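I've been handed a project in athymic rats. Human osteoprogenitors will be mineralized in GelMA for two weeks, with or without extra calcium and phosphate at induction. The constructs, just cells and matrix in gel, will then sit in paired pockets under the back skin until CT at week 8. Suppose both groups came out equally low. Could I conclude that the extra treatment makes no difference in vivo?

The whole comparison hangs on one distant time point. Groups that start apart can end together when turnover or compensation keeps running. I know this from gene induction: blocking protein synthesis suppresses certain transcripts early, but they catch up, probably helped by stress signalling, and a late comparison finds no effect.

My version would be a head start in mineral, followed by loss in both groups. Two low readings would understate the treatment, and I might drop the very step that makes early imaging possible. I could claim no detectable difference at week 8, and nothing about earlier weeks.

In mice, such implants without an osteoinductive factor show mineral in weeks 1–3 and can resorb it after about week 5. That rests on little evidence, with no tested explanation, and rats may differ. I'll therefore pilot both groups at baseline and weekly through week 5, calculating mineralized volume times mean density and dividing by each implant's starting value. The main comparison goes before retention drops substantially. If the project needs mineral at week 8, I'll try BMP-2 at implantation in both groups.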